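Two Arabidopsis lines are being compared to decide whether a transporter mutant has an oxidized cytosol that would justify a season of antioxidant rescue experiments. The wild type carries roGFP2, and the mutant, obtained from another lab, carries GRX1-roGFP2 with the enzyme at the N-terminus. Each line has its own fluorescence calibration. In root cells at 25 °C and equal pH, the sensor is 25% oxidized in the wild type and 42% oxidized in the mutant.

Give each construct its own midpoint before comparing the lines: about −278 mV for free roGFP2 and −290 mV for the fusion.

The reason follows from how the readings arise. A sensor exchanges electrons with glutathione until their potentials match, so its oxidized fraction f obeys

f/(1 − f) = exp[(E − E°′)/12.85]

at pH 7.0. A higher f can thus mean either a more oxidizing cytosol or a more negative midpoint. Solving for E and subtracting wild type from mutant removes the shared pH correction and leaves

ΔE = ΔE°′ + 12.85 ln[(0.42/0.58)/(0.25/0.75)] = ΔE°′ + 10 mV.

Treating glutaredoxin as merely a catalyst sets ΔE°′ to zero and makes the mutant seem 10 mV more oxidized. Yet a covalently joined domain can alter the sensor's own disulfide. With ΔE°′ near −12 mV, the difference becomes about −2 mV, which is within the uncertainty. These readings do not justify the rescue experiments.

Because the offset has only modest support, verify it with parallel titrations of both proteins, or put one construct into both lines so that it cancels.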